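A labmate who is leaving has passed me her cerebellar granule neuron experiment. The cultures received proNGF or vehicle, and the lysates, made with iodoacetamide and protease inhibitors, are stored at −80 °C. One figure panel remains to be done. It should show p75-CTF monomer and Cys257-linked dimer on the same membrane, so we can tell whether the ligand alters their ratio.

My instinct is to skip reductant, but that can leave p75-CTF smeared and its monomer underrepresented, probably from aggregation, even with thiols blocked. Our everyday 5% β-mercaptoethanol could cost me the dimer. I will therefore use 1% in the SDS sample buffer, which should resolve the smear and leave the transmembrane bond standing. Both treatments get identical heating and time in that buffer.

Evidence for this exact amount is thin, so I will first test one lysate at 0%, 1% and 5% in separated lanes, looking for a clean monomer with the dimer still present.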